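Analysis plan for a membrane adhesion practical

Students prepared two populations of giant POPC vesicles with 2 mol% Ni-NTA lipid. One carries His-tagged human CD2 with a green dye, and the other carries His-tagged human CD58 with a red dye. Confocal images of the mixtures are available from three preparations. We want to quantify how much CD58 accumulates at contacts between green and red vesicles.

Enrichment can be wrongly credited to a receptor when the ligand makes vesicles adhere by itself, as refolded, labeled class I peptide-MHC and PD-L1 can. These vesicles carry only CD2 and CD58, neither of which shows that behavior on such membranes, so the ordinary analysis applies.

For each green–red pair, we will subtract background in the red channel and divide the mean contact intensity by the summed free-membrane intensities of both partners. We will average within each preparation and interpret values consistently above 1 as CD2–CD58 binding.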